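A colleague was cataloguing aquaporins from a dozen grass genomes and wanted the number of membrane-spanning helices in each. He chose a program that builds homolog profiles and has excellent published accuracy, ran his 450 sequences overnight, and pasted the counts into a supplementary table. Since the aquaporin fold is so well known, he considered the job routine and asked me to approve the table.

I would hold the table back. Published accuracy, profiles and a familiar fold do not establish accuracy within aquaporins, where one blind spot could recur in hundreds of relatives. He should run several different predictors through his pipeline and score them against well-characterized members of each major subfamily. The table should then use curated annotations or a consensus anchored to experimental topology, with departures from six spanning helices inspected. Evidence for this concern comes from G protein-coupled receptors and is inconsistent between labs, so his test must settle whether it applies here.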